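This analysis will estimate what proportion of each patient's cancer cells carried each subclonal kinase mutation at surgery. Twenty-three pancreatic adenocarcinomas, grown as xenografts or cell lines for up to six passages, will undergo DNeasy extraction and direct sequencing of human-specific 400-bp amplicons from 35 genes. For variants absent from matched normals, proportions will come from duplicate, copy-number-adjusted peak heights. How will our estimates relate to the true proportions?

Let's draw the chain from surgical tumour to fragment, mouse or dish, DNA, amplicon and peak, and ask what each step does to the mixture. The DNeasy column doesn't distinguish alleles. Short amplicons usually copy both about equally, and human-specific primers exclude mouse stroma. Matched normals remove inherited variants. So far, we have a reasonable measurement of whatever grew.

But the mouse, plastic and medium also decide what grows. We start with one piece of a spatially varied tumour, only some of its cells engraft or attach, and each passage samples them again. As a rough illustration, a subclone at 20% with a 1.5-fold advantage per passage reaches about 74% after six. Its kinase mutation need not cause that advantage, since it can simply ride along. Founding mutations survive this because every cancer cell carries them, but subclonal proportions are exactly what gets rewritten.

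Could we also be seeing mutations acquired after surgery? Across only 35 genes and a few passages, new point mutations reaching detectable levels should be rare. Most variants we find probably did come from the patient.

Then we reach the dye terminators, whose uneven incorporation and background limit detection to roughly 10 to 20% of alleles. For a heterozygous mutation at a diploid locus, we could miss a subclone making up 20 to 40% of cells. Duplicates and copy-number adjustment recover neither these nor the original mixture.

So we will get rough proportions for the passaged models, which won't reliably track those at surgery. Expanded subclones will be overestimated, sometimes appearing clonal, while others will be underestimated or vanish, and no general correction is possible. We should instead use deep targeted sequencing or digital PCR on the original frozen or fixed surgical tissue, ideally from several regions, adjusting for that tissue's purity and copy number.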